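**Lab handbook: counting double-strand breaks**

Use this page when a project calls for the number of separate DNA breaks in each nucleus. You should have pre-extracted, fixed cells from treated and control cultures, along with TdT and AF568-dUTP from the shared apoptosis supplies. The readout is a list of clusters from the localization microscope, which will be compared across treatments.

An end is counted only if its tail contains dye. Ordinary TUNEL conditions lose ends, probably because TdT adds natural nucleotides much faster than bulky labelled ones.

1. Set up the reaction with 50 µM dye-dUTP and 10 µM total dNTPs, so that fewer tails are wholly dark.
2. Allow 12 hours at 37 °C, because dye addition appears slow. Cover and humidify to prevent bleaching and evaporation.
3. Vary time and dNTPs on identically damaged cells, because these settings are only qualitatively supported. Net counts should plateau while enzyme-free blanks stay low.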